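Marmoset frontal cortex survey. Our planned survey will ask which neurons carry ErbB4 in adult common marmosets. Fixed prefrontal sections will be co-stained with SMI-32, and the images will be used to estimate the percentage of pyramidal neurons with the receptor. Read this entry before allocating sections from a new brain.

1. Allow tissue for identity checks. In rhesus areas 46 and 24, some large multipolar ErbB4 cells have SMI-32-positive dendrites, so simple overlap counts can mislead. They may well be interneurons, although atypical or obliquely cut excitatory neurons remain candidates. The effect is not established in marmosets, so look for it.
2. Trace double-labeled cells confocally. A pyramidal call needs a pyramidal soma and dominant apical dendrite, so loose processes stay unclassified.
3. Label a second series for ErbB4 and neurogranin to get independent principal-cell evidence. Verify that large ErbB4 cells stay visible, since faint staining could hide overlap. Neurogranin also misses some principal neurons.
4. Add third-host anti-GAD67 to the original pairing to test identity directly. Include single stains for bleed-through, and compare neighboring pyramidal cells and interneurons. Use single planes, because positive terminals encircle pyramidal somata too. GAD67 within the soma excludes a cell from the pyramidal tally, while its absence settles nothing.
5. Log conflicts as unresolved, and admit sparse overlap to the pyramidal percentage only when shape and neurogranin both support it.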